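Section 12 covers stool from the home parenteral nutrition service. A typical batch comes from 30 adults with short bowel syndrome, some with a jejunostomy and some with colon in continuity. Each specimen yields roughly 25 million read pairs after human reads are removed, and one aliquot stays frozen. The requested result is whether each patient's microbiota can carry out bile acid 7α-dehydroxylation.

1. Build a panel covering all eight Bai proteins from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, plus decoy homologs. Classic producers alone represent little of human gut baiE.
2. Require two independent fragments per gene at 80% identity over 30 residues. Improve sensitivity by adding references, since permissive cutoffs can capture baiE-like genes outside complete operons.
3. Tabulate genes individually. Never score on baiA, baiB, baiCD, baiF and baiH, because all five can occur in stool nearly devoid of secondary bile acids.
4. Report positive when baiE accompanies baiG or baiI, checking that the other five are present. Report negative when these three more specific markers are all undetected.
5. Flag other patterns and examine their alignments. Let baiE settle forced calls, as some producers lack baiG or baiI.
6. Qualify negatives from shallow libraries, because short genes are easily missed.
7. Assay selected aliquots for deoxycholic and lithocholic acid, which should be substantial in positives. The evidence behind these rules is limited.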